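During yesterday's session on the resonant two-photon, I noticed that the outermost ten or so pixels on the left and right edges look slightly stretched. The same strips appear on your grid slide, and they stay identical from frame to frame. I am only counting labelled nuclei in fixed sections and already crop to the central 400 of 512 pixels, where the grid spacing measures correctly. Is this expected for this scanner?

Yes, that's expected. A resonant mirror moves sinusoidally, so it is fastest in the middle of each line and slows as it turns around. Pixels collected near the turnarounds cover less of the sample, which makes features look stretched at the left and right edges. The software corrects for most of this, but a small residual in the outermost pixels is common. Seeing the same stable strips on the grid slide fits that explanation.

Your crop already deals with it. Keeping the central 400 of 512 pixels removes 56 from each side, comfortably more than the ten or so affected, and the grid confirms that the remaining region is accurate. There is no need to adjust the scanner or repeat yesterday's images.

If you report nuclei per unit area, use the cropped dimensions, and if you tile, set the stage step from the cropped width so that you leave no gaps. Otherwise, carry on counting as you are.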